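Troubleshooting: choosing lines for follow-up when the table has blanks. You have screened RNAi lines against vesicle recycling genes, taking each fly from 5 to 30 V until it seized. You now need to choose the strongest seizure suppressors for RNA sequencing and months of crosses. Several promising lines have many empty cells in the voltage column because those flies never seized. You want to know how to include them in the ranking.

**Likely cause.** The blanks may reflect high thresholds, but the opening trains may also have made these flies harder to seize. Such protection can apparently survive five-minute rests and varies with genotype. Filling in 30 V, or censoring there, could send you after lines whose baseline susceptibility is ordinary. The existing table cannot settle this, so retest with a higher start before ranking.

**Fix.**

1. Try low and high starts in a pilot, and set the high start well above where responders typically seize. If controls rarely respond, raise the start in fresh flies before widening pulses.
2. Allocate new flies from each candidate and its matched control at random to 5–30 V or 20–30 V, both in 5 V steps, adapted to your rig. Highly sensitive lines need 1 V steps from 1 V.
3. Apply 0.1 ms pulses at 200 Hz for 2 s, resting five minutes between trains and ending at the first seizure. Use single-pulse giant fiber responses to identify failed preparations.
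4. Take the fraction seizing as the primary result. Test each line against its control within each schedule with Fisher's exact test.
5. List low-start responders' seizure voltages separately, since they are a selected subset. A 20 V start cannot resolve lower thresholds.
6. From the fractions, compute D = (line − control, low start) − (line − control, high start). Its approximate standard error is √Σ[p(1−p)/n] across the four groups, where p is the fraction and n the group size. With twenty per group, expect a 95% interval of about ±40 percentage points.
7. Where schedules disagree, hold another high-start group for 15 extra minutes before stimulating, to check whether mounting time explains it.

**Decision.** Advance lines that resist under both schedules as baseline suppressors. Set aside those resistant only from the low start as possibly history dependent. Rank by censored thresholds only where fractions match across schedules.

**Caveat.** Evidence for the effect is sparse, and vesicle depletion is an untested explanation. Some genotypes barely change, so check every candidate.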